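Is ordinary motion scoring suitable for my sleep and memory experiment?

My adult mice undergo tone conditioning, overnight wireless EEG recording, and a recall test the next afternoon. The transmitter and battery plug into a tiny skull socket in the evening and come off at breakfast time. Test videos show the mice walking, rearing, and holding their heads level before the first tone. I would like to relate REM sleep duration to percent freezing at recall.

Most people would threshold video motion and check it against hand scores, and that is the right choice here.

Head-mounted equipment undermines this approach when an animal rests the load on the floor or wall during the test. With its nose down or head tilted, a resting mouse can look just like a freezing one to both people and software. Your transmitter and battery come off hours before recall, however, and the mice move normally with the socket alone.

Have someone blind to the sleep data mark freezing, meaning no movement except breathing, in clips covering several animals and both baseline and tone periods. Choose the motion cutoff that best matches those marks, with a fixed minimum bout length such as one second. Verify it on clips you did not use for tuning, and then apply the same settings to every mouse.

Calculate percent freezing as 100 times the seconds frozen divided by the seconds observed, separately for baseline and tones. Confirm that it starts low and rises with the tone, and then relate it to REM duration as planned.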